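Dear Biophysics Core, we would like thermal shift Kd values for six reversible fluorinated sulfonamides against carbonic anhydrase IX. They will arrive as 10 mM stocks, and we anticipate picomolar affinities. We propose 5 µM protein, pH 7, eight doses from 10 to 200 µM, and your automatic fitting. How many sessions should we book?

The booking depends on whether such tight complexes can keep up with a heating ramp. Software that presumes equilibrium still returns a number when molecules exchange too slowly to reach it.

Possibly for that reason, compounds like yours can produce no further melting shift beyond one equivalent. Our automatic fit would then understate their affinity by around an order of magnitude, however many replicates you ran.

Please book two sessions and send the active protein concentration. In the first, we'll add closely spaced doses at 2.5–10 µM. Wherever the curve goes flat at 1:1, we'll tie the depletion fit to the ligand-free and first saturated points alone. The second repeats this at pH 5, with weaker binding and its own unfolding parameters. Send the sulfonamide and zinc-water pKa values too, so that we can compare intrinsic Kd values and flag any pair differing by more than about twofold.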